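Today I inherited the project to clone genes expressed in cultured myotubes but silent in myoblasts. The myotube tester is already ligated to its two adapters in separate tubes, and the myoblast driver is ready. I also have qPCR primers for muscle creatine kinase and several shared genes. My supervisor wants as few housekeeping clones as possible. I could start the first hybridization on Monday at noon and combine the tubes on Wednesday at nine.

That makes 45 hours, which is good for subtraction. But what will be left to pair on Wednesday? My library consists entirely of hybrids between leftover strands from the two tubes, and by then annealing will have almost stopped. If I just mix them, I risk an empty lane. More driver would bring no adapter-bearing strands, and I cannot trust extra cycles to save it. The long wait is only worthwhile if I push the second step with more polyethylene glycol.

On Monday, each tube gets 10 ng tester and 600 ng driver in 5 µl at 5% PEG 8000, denatured under oil and kept at 68 °C. On Wednesday, I merge them without another melt and add 2.5 µl of 55% PEG to reach 15%. On Thursday, I dilute, fill in and run nested PCR.

Trouble at constant PEG can begin around 18 hours, though that figure is thinly supported. I will therefore run both 8 and 45 hours, each with and without the boost. Among reliable amplifiers, I want the greatest creatine kinase gain over input, with shared genes low but still present.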